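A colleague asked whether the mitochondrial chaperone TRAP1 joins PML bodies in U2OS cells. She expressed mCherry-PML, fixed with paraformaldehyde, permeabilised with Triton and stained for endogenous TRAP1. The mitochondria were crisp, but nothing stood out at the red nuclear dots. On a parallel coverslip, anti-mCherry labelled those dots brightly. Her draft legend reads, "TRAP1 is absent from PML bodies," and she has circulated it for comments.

The legend needs one more control. An antibody can label its target in mitochondria, nucleoplasm and even cytoplasmic clumps while missing it in nuclear dots. The anti-mCherry result shows that an antibody can get in, but TRAP1's epitopes could still be masked there.

She should try her TRAP1 antibody on bodies that visibly contain TRAP1. To make them, she should replace its mitochondrial targeting sequence with GFP, preserving the epitopes, and express this with and without mCherry-PML. She should then repeat her staining with a far-red secondary, include dim cells, and confirm that diffuse fusion is recognised. For both GFP and far-red, she should subtract background and divide body intensity by adjacent nucleoplasmic intensity.

If both channels rise together in PML bodies, her original images support "no detectable enrichment". If only GFP rises, recruitment is undetermined, and another antibody or fixation is worth testing. If GFP never enters the bodies, the antibody remains unvalidated there. Entry of the fusion does not prove that native TRAP1 enters. Evidence for this failure is thin, so its frequency is unknown.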